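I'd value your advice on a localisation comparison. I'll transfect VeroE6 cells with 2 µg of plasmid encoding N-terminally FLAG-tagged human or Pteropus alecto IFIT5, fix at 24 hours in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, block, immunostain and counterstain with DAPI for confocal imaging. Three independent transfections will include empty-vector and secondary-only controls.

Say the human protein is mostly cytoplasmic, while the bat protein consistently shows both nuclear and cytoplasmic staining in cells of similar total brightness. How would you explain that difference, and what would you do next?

Anti-FLAG staining shows where each protein has settled through the balance of nuclear entry, export and binding. IFIT5 is about 56 kDa, a size at which passive passage through nuclear pores is slow but possible, and it binds RNA. A modest change in its binding partners or transport could therefore shift its distribution noticeably over 24 hours.

Could FLAG itself be putting the bat protein in the nucleus? It adds only about 1 kDa and is acidic, unlike a classical basic import signal. The human protein also carries the same tag at the same end and stays cytoplasmic. The tag would have to disrupt something peculiar to the bat version of a closely related fold, which is too unlikely to change my reading. Similar brightness argues against unequal expression, and your controls cover background staining.

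I'd interpret this as a sequence-dependent difference between the two proteins in VeroE6 cells. The bat protein may be held less tightly by cytoplasmic RNA or proteins, be imported more readily, be exported less efficiently, or bind something nuclear. An even distribution would fit weaker cytoplasmic retention, whereas nuclear enrichment would favour active import or nuclear binding.

Next, I'd measure nuclear-to-cytoplasmic intensity ratios in central optical sections, using DAPI masks and roughly 50 cells per construct per transfection, with each transfection as one replicate. Then I'd align the sequences, looking for altered basic patches, export motifs and RNA-binding residues, and make reciprocal chimeras followed by point mutants. A segment that brings human IFIT5 into the nucleus, and whose replacement keeps bat IFIT5 out, would locate the determinant. Repeating the comparison in P. alecto cells, with and without interferon, would then show whether the pattern carries over to the natural host.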